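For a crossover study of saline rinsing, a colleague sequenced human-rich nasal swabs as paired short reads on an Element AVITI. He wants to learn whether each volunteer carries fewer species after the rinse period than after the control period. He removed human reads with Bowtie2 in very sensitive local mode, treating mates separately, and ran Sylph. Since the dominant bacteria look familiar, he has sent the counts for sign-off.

These counts may be only about a third of what default filtering would give. His settings preferentially eliminate rare species, so familiar dominant bacteria prove little, and a successful viral simulation would not settle it either. Before sign-off, he should also filter the same inputs with default end-to-end alignment, holding the reference and Sylph settings fixed. Each swab's loss is 1 − (sensitive count / default count). He should then report the within-person rinse effect under both filters, since neither is established as correct, and say whether the conclusion changes.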